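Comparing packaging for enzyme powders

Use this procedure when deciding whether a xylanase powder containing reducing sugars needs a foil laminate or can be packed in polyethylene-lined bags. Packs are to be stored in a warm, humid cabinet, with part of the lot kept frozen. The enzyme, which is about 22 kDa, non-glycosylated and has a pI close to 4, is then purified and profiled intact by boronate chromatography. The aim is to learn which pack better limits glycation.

1. Start with 100 mM ammonium acetate at pH 8.6, omitting MgCl2. Magnesium or the traditional 250 mM buffer swells the unstressed bound peak of at least one similar protein, so either could make good packaging look poor. Below 100 mM, runs become irreproducible.
2. Include frozen material in every sequence, because it shows how much binds without storage stress.
3. Elute with running buffer containing 400 mM sorbitol, since less yields a smaller peak. Follow with a 100 mM acetic acid wash.
4. Confirm the buffer for this enzyme with duplicate frozen and stressed samples at 100 and 250 mM. Retain 250 mM if the control is already low there. Otherwise, accept 100 mM if the control falls to a few percent and stressed material stays consistently well above it. Failing that, check both fractions by intact mass spectrometry before choosing.
5. Report bound area as estimated glycation, because unglycated stress products can also bind.
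6. Specify foil if it repeatably keeps the enzyme closer to the frozen control by a margin that matters for the product. Otherwise, choose the lined bags.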